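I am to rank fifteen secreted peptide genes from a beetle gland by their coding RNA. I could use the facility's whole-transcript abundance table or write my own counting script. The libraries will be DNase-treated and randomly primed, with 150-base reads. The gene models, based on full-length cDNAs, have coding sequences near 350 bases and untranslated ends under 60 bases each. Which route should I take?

Genomic DNA is the obvious worry, but the DNase step addresses that.

I pause longer over letting a total represent one of its parts. Counting all drink not passed as urine as retained flatters a rehydration formula, because some water leaves in stool. With peptide genes, the hidden contribution can be a mass of reads in a long 3′ untranslated region, which puts a barely made peptide near the top. Why those reads accumulate is unknown.

But they need somewhere to lie. These untranslated ends are less than half a read long, so even a read at the very tip of a transcript is mostly coding sequence. There is no room for a separate pile.

A custom script would count practically the same reads. I will take the facility's table, sort the fifteen by mean transcripts per million, and hand over that ranking.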